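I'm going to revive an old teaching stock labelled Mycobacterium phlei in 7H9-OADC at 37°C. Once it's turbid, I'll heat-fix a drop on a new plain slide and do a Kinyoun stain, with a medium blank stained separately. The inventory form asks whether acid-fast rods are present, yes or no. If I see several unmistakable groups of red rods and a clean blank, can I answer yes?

You will be looking only at what remains after a series of washes, and a weakly held deposit can lose much of itself that way. Mycobacterial broth smears do so when fixed by heat alone, because their albumin becomes a good adhesive only after UV-C. Your slide may well end up with far fewer cells than you put on it.

To mislead you, however, that loss would have to affect a count or leave you interpreting an empty slide. You are asking about presence, with rods in view. Washing cells away cannot create acid-fast rods, and retaining more would give the same answer. Use your usual fixation, and if the slides look as you describe, enter yes.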